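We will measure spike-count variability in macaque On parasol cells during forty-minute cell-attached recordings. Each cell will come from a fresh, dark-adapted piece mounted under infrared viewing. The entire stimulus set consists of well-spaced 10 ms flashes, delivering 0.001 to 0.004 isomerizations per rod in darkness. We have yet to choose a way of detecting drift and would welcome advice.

Washout of cell contents is the usual worry in long recordings, but your cell-attached configuration leaves the membrane intact.

A subtler issue arises whenever early and late baselines are compared: intervening conditions can leave a lasting physiological mark. In parasol adaptation experiments, backgrounds appear to weaken the nonlinear suppression of small dark responses, so later dark gain can rise and disguise rundown. Such experiments need their dark data first, followed by a recurring reference near 0.05 isomerizations per rod per second.

That problem requires an adapting exposure, and your tissue receives none, either during its own recording or from a previous cell's. Early and late checks both follow darkness and the same sparse flashes.

Use the ordinary check. Repeat a block at one fixed flash strength in darkness every few minutes, subtract preflash firing, and exclude stretches where the mean response shifts persistently beyond its uncertainty.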